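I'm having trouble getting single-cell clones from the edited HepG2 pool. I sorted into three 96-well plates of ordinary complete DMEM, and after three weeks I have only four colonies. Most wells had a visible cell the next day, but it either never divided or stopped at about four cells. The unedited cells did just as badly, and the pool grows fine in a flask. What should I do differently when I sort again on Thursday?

Give the cells conditioned medium and a collagen coating. HepG2 cells grow poorly alone, and since the unedited cells struggled equally, the cloning conditions are the likely problem.

- Start conditioning medium now, for 24 to 48 hours on a healthy, 50 to 70% confluent parental flask. Spin it, pass it through a 0.22 µm filter, mix it 1:1 with fresh medium and bring the serum to 20%.
- Coat plates with collagen I at about 5 µg/cm², rinse, and add 150 µl of warm medium per well. Fill the outer wells with PBS to limit evaporation.
- Harvest growing cells gently with Accutase, strain them, and sort with a viability dye through a 100 µm or larger nozzle at low pressure. Get the plates back into the incubator promptly.
- Try 10 µM Y-27632 in half the plates for the first few days, as it may help survival.
- Leave them for a week apart from a quick check for single cells, then change half the medium every four or five days. Allow three to four weeks.

I would sort five or six plates. As a backup, seed 500 to 1,000 cells in each of two coated 10 cm dishes, where they often do better, and pick isolated colonies with cloning rings. These can be mixed, so genotype carefully and reclone if needed. Keep your four existing colonies too, as one may already be a knockout.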